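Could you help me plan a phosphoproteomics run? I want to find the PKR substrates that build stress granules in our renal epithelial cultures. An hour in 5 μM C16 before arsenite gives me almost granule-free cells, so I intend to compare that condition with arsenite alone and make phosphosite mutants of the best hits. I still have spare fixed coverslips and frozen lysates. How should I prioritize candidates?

First establish that PKR is involved, because your whole candidate list depends on it. Your pretreatment can prevent granules while leaving eIF2α phosphorylation undiminished. It also drives HuR and TIA-1 into the cytoplasm, as actinomycin D does, where extra RNA-binding capacity may keep untranslated messages dispersed.

Start by staining the spare coverslips for HuR, adding unstressed drug and vehicle samples. For individual cells, take the ratio of mean nuclear to mean cytoplasmic fluorescence. If C16 lowers it, your proposed comparison mixes kinase inhibition with protein redistribution. Probe the lysates for phospho-eIF2α too, since a sustained signal puts the defect downstream or on a parallel route.

Next, deplete PKR genetically and score endogenous YB-1 granules. If assembly is normal despite good depletion, drop the search for required PKR substrates. If it fails, compare depleted and control cells by mass spectrometry and prioritize those hits.

Relocation is only a correlate, known from one cell line. C16 might also change phosphorylation of RNA-binding proteins, so label any drug-derived hits simply as C16-sensitive.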